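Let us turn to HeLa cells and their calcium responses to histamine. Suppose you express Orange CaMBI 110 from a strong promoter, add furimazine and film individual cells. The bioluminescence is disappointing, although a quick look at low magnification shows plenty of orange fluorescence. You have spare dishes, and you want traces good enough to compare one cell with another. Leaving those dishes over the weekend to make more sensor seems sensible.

Before you close the incubator, switch to high magnification and see where that fluorescence is. When this sensor is overexpressed, it gathers into bright dots, or puncta. Cells containing them still fluoresce, but they give little bioluminescence and report no response to stimulation. More time can spoil more cells, and you might mistake their flat traces for insensitivity to histamine.

So let the pattern decide. If the fluorescence is faint and smooth, another day may help. If it is dotted, begin again and image earlier, or lower the expression. Count dotted cells daily, and record once the fluorescence is diffuse and a spare dish brightens on stimulation. Exclude dotted cells by appearance before you see their traces, and say what fraction you excluded. For extra light, use a high-aperture objective, remove the emission filter and bin your pixels.

How quickly can the window close? In neurons given high-dose AAV, day 4 can be usable and day 5 too late. That timing is thinly supported and will not necessarily transfer to HeLa cells, so your own counts must set the date.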